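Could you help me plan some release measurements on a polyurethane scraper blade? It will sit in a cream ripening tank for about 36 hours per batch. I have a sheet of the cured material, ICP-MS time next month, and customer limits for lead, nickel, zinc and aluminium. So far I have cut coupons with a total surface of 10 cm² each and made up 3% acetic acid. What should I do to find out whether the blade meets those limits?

Make up 50% ethanol as well, and cut twice as many coupons. That is the usual stand-in for dairy products, and it can draw much more lead or nickel from an elastomer than acid does. Lead can be over a hundred times higher, enough to fail a material that looked clean. Keep your acid too, because it usually extracts more zinc and aluminium, and sometimes more lead.

1. Check that your 10 cm² includes the cut edges. Weigh each coupon and give it its own polypropylene tube.
2. Add 20 mL of acid to half the tubes and 20 mL of 50% ethanol to the rest, with replicates of each. Take coupon-free tubes of both liquids through the whole procedure.
3. Incubate for ten days at 40 °C, since your contact exceeds a day. A clean ethanol extract at 24 hours can still fail by day ten.
4. Blot and reweigh the coupons on days one and ten. A big gain that then recedes suggests degradation, although a steady weight does not mean low release.
5. Add ruthenium to the recovered liquids as an internal standard, and dilute tenfold with 3.5% nitric acid. Remove ethanol by sonicating at 70 °C for 90 minutes, then make back up to volume.
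6. Run the ICP-MS, correct dilution errors with the ruthenium, and calculate each liquid's quantification limits from its own blanks.
7. For each of your four metals, compare whichever result is higher with the customer's limit. To estimate the level in the tank, multiply by the blade's wetted area per mL of cream and divide by 0.5 cm²/mL.

Repeat anything close to a limit. It remains uncertain how well ethanol represents dairy foods for these materials, so check a failure in cream itself before abandoning the blade.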